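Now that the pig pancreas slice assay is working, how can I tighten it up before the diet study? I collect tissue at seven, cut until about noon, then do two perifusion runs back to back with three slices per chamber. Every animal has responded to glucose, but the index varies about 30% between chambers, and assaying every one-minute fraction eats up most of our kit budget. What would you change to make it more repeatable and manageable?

I'd put more slices in each chamber and assay fewer fractions. A 30% spread is unsurprising with three slices, because islet content varies and the index divides by a small, noisy baseline. With every animal responding, the assay itself is sound.

Try five or six slices per chamber if flow allows, always from the same region of the same lobe, dealt out so each chamber gets a mix of blocks. Treat chambers as technical replicates and average them per pig. Make your main readout the stimulated area under the curve as a percentage of insulin content, extracted in acid ethanol, and keep the index as a quality check.

Keep collecting every minute, but assay individual fractions only for the first eight to ten minutes after glucose reaches the chamber. Pool equal volumes of the rest into five-minute bins, keeping at least three baseline samples. That cuts an hour's run from 60 samples to about 20. Freeze the leftovers, and test the scheme for free by averaging your existing traces.

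Also compare first and second runs in your existing data, since their rest times differ. If they disagree, stagger cutting to equalize the rest. If they agree, and one run holds three chambers, drop the second. Try the final protocol on two pigs, then lock it and alternate diet groups across study days.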